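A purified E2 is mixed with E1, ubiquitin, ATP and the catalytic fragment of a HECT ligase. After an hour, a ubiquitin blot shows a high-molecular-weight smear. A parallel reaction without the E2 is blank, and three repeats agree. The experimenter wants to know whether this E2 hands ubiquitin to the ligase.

A quick yes would confuse needing a protein with needing its chemistry. Omission removes both, and an unchargeable E2 can support a smear with a truncated HECT ligase, though how often is unknown. So remove only the chemistry: change the catalytic cysteine to alanine, confirm folding, and compare with wild type at equal concentration. Separately, check charging without ligase, seeking a band 8.5 kDa above the E2 that vanishes on reduction. Infer transfer if only the wild type charges and gives a smear. If both give smears, transfer remains unproven.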